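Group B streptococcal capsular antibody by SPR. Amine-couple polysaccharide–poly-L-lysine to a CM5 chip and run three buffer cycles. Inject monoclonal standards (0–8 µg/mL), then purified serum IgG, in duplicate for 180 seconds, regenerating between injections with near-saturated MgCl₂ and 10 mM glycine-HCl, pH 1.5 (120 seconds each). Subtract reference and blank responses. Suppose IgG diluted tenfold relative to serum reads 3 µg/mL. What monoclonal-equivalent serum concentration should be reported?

Let's follow the antibody from the serum to the readout. At purification, we deliberately leave IgM and IgA behind, so we are measuring only IgG. Some of that could stay on the column or denature during elution, and protein A alone would miss most IgG3. However, human anticapsular IgG is mainly IgG2 and IgG1, which purify well. Recovery of 90%, for example, would leave us 10% low, a modest bias that we should correct only if we have measured it. The tenfold dilution is stated relative to serum, so it already includes any volume change during purification.

In the flow cell, most of the IgG passes to waste, as it does for the standards. Some irrelevant IgG could stick, but reference subtraction removes the bulk signal and shared nonspecific binding, while the blank corrects for drift. The remaining response depends on both concentration and binding kinetics, which is why we call the result monoclonal-equivalent.

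Next we strip the antibody off, and we should ask whether any antigen goes with it. Group B capsules carry acid-labile sialic acid, and losing it after calibration could make the samples read low. Yet twenty to thirty cycles give only 40 to 60 minutes at pH 1.5. Substantial desialylation on that timescale normally needs heating, and near 25 °C we would expect, roughly, a loss of a percent or so. Magnesium chloride disrupts noncovalent binding, so it should leave the covalently anchored conjugate in place. Even a 10% error would need much faster damage than this, and repeating a standard at the end would reveal it.

Finally, 3 µg/mL lies within the calibrated range, and we have only the dilution to undo. We multiply by ten and report 30 µg/mL of monoclonal-equivalent anticapsular IgG in serum, noting that it is uncorrected for purification recovery.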